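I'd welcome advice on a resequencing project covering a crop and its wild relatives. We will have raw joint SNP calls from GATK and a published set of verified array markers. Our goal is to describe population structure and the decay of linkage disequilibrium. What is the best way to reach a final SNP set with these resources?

A quick callset, recalibrated on the markers as published, could be inflated by noisy SNPs. In tomato, training on hard-filtered markers with a slightly higher prior gives a smaller set that better matches a hard-filtered benchmark where methods conflict.

Find the markers in your calls and reject any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Train GATK's recalibration on those left, with a 95% prior, and apply it to the raw calls. For other crops, also run the full list at matching settings, and adopt the cleaned version if the extra SNPs are few or noisier.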